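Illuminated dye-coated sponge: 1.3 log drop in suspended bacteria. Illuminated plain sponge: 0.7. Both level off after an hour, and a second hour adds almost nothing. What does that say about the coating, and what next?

You need a dark coated control before you can say, because subtracting to get 0.6 log assumes both sponges capture cells equally. Since both curves flatten together, cells may be sticking until the sponge saturates, with the dye adding some killing or simply more binding. But some coatings, such as hydrophobic fluorinated ones, may suppress sticking, so nearly all 1.3 log could be photokilling.

Run both sponges in light and dark, plus an illuminated suspension without sponge, in triplicate. Sample at 0, 15, 30, 60 and 120 minutes, and check the temperature. The coated sponge's light versus dark difference, beyond any seen with plain sponge, is your photodynamic effect.

- If the coated sponge loses almost nothing in the dark and the plain runs agree, credit essentially the full 1.3 log and report the plain loss separately.
- If the dark sponges give drops similar to the lit ones, it is probably capture. Vortex them in PBS with 0.05% Tween 80 and plate the extract to recover the missing cells. In future, equilibrate for an hour in the dark before illuminating.
- If light matters but killing stalls, cells or oxygen may not be reaching the lit surface. Singlet oxygen travels well under a micrometre in water, so try thinner slices with stirring and aeration.
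- If swapping in a fresh coated sponge at one hour restarts light-dependent killing, suspect bleaching or fouling. Wash the cells well, and try lower irradiance for longer.

If light still adds little, check that the lamp matches the dye's absorption, then try a lower dye loading to reduce aggregation, or a cationic dye for better contact.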